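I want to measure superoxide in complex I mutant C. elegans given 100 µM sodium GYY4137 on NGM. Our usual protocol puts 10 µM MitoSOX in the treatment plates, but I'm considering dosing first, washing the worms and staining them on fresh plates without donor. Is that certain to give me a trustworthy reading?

No, although it is the right thing to try first. On shared plates this donor can quench MitoSOX, producing dim worms that mimic an antioxidant effect. With separate staining, leftover donor might still interfere, and a true effect might fade.

Compare background-corrected dye fluorescence with and without donor on worm-free plates. If it drops, try your sequence, giving some vehicle worms a brief donor exposure just before washing. They should match the other vehicle worms, though that cannot exclude interference from internalized donor. If you can't validate the staining, use an independent redox sensor validated with GYY4137.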